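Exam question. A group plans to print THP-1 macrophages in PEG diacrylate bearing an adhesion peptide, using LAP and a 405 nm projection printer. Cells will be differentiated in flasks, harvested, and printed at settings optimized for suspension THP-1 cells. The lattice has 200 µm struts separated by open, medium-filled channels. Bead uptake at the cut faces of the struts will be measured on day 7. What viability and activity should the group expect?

Model answer. Oxygen starvation, the familiar problem in printed tissue, is unlikely in such thin struts bathed in medium. The weak assumption is that settings chosen for a precursor cell will be equally gentle to its differentiated form. Resistance to injury depends on a cell's present physiology, and sharing a cell line's name does not preserve it.

In radical-cured PEG thiol-ene gels, THP-1 macrophages prepared on plastic can show low viability although monocytes survive well. The cause may be radical sensitivity, with harvesting damage or unsuitable ligands contributing. This printer also exposes freshly harvested macrophages to radical polymerization. Viability may therefore fall short of that of suspension cells, and sparse bead uptake could be misread as the material inhibiting phagocytosis. No percentage can be predicted: findings conflict between laboratories, and extending them to acrylate printing is a conjecture.

The group should try printing untreated monocytes and differentiating them within the lattice, using 200 nM PMA for 72 hours followed by at least two washes. A small batch made in the original order should run alongside, with live and dead cells counted on days 1, 3 and 7. Staining for CD11b and CD68 should show whether the cells differentiated in place resemble flask-grown macrophages. If they do, and survive better, printing should precede differentiation.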